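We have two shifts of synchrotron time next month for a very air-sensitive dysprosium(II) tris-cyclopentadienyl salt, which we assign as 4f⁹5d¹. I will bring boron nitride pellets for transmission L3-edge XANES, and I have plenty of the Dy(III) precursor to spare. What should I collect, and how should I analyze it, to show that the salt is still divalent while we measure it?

Build your case on a faint shoulder that the precursor has and the reduced salt should lack. The white line, or main peak, will move by no more than about 1 eV, so even intact material will look oxidized in an overlay.

Bring a 1:1 mixture as well as both compounds. Measure all three identically with a simultaneous calibration foil, under vacuum, at 100 K or below. Keep the beam unfocused, because a focused beam at room temperature can oxidize such salts within seconds.

The decisive step is to calculate d²μ/dE² from the normalized spectra on a shared grid. Apply to all of them the lightest smoothing that makes the precursor's shoulder repeat between scans. It appears as an extra minimum 2–3 eV below the white-line maximum, distinct from the peak's own minimum. The mixture should show it weakened. If your salt lacks it at comparable noise, report predominantly Dy(II).

Check late scans for ingrowth, then expose the pellet to air and confirm that the peak shifts up to the trivalent position. No detection limit is established, so quoting purity would require a mixture series.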